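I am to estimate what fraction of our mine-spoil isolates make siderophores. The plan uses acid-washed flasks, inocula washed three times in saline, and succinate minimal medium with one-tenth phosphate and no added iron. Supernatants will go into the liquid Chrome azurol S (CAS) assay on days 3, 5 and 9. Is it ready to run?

The usual fear is that stray iron will suppress production, but washing both flasks and cells addresses that. I am less comfortable with giving unrelated organisms a single recipe. Wherever needs differ, a fixed condition understates those it suits least. Lung cell comparisons suffer this way: the support cells that tissue-derived cells require make stem-cell-derived ones lose their identity markers, so identical culture hides their resemblance.

Here the imposed condition is succinate. Any strain that needs another substrate to produce would be counted as negative, making my fraction too low.

One carbon source can hide even a strong producer, as succinate does for one *Rhodococcus* and glucose for one *Pseudomonas*. I'll therefore run succinate and 20 mM glucose separately, adding 5 mM benzoate if space allows. Cutting phosphate protects the assay but can cost nearly two thirds of the yield, so I'll try about 70 mM on several isolates. If that gives more, I'll keep it and dilute supernatants and blank fivefold with water, provided weak producers stay detectable. A positive on any substrate will count.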